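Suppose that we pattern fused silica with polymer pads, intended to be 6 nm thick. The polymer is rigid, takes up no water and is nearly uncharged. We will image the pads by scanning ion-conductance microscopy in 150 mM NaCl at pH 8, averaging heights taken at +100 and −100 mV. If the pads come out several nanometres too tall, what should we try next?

Swelling is the usual suspect, but this polymer absorbs no water. Notice instead that the measurement crosses from one material to another, and is indirect.

An indirect measure can be raised by a second property, and a correction helps only if it really removes that contribution. In learning experiments, picking the poorer option counts as exploration, although habit produces the same choice once rewards are swapped. Keeping only late trials looks like a cure, but the habit is still there.

Here the second property is surface charge, and the apparent cure is averaging. The pipette senses ionic current and halts at a charge-dependent distance. Silica is negative at this pH, so by analogy with lipids on mica we should suspect that the pipette rides higher over the pads. Thinning the coating in response could spoil a correct recipe.

The particular fact to learn is that this distance is greatest near neutrality and falls with charge of either sign. Reversing the bias roughly mirrors the curve, so the average still leaves strongly charged surfaces too low. Return to the two images, level and align them, and subtract. Their difference follows charge contrast almost linearly, and pads that stand out in it would support our suspicion. Then settle the thickness by atomic force microscopy at about 100 pN in the same solution, before changing the recipe.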